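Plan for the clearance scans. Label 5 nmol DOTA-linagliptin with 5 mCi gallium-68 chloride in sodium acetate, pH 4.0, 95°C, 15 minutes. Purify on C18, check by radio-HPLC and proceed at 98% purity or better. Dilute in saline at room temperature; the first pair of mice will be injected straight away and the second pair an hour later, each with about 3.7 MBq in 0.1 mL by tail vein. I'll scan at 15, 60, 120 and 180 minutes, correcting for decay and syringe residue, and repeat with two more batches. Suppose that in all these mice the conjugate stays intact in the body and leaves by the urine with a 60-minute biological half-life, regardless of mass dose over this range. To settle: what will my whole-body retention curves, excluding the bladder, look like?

Could the tracer lose gallium or break down while the second dose waits? Gallium-DOTA is kinetically inert, room-temperature saline offers no competing chelator, and radiolysis at this modest, diluted activity should be minor over an hour. The wait mainly costs radioactivity: with a 68-minute physical half-life, the second pair needs about 1.8 times the mass for 3.7 MBq, which does not alter clearance here.

After decay and residue correction, both pairs and all three batches should follow essentially the same single exponential, straight on a semilog plot. Retention outside the bladder will be about 84% at 15 minutes, 50% at 60, 25% at 120 and 12.5% at 180.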